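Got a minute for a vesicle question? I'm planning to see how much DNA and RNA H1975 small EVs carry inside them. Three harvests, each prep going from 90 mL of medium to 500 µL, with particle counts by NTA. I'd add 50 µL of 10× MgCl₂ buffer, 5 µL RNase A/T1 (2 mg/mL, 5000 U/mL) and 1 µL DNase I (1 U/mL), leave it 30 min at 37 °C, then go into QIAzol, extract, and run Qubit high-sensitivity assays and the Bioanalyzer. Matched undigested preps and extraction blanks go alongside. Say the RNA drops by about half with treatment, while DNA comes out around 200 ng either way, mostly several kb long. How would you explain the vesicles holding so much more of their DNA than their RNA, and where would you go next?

I'd first check whether both enzymes could finish the job. You're adding 10 µg of RNase A and 25 U of T1, which is ample. But 1 µL of DNase at 1 U/mL is only 0.001 U. Taking the common definition of a unit as digesting 1 µg in 10 minutes, that clears roughly 3 ng in half an hour. Against 200 ng, you'd see no change even if all the DNA were outside, and it would stay several kb long.

Check the tube, since stocks are usually 1 U/µL. Then use roughly 10 U per prep in buffer containing calcium as well as magnesium, comparing untreated, DNase-treated and detergent-plus-DNase aliquots. Spike naked DNA into another aliquot to confirm digestion. Stop the enzyme and use a DNA extraction, since QIAzol sends much of the DNA away from the aqueous phase.

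As written, the difference could simply reflect too little DNase. About half the RNA is protected, but the DNA's location is unknown. Count it as internal only if it survives working DNase and disappears when detergent is added.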